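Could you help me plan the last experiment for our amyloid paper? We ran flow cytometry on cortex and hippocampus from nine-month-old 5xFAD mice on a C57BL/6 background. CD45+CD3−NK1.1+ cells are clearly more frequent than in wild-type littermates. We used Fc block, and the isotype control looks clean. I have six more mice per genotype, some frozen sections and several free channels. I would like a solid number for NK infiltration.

NK1.1 is not always confined to lymphocytes in diseased nervous tissue. Microglia and CD45-high F4/80+ myeloid cells can be positive in symptomatic SOD1-G93A cord, where raised microglial Klrb1c suggests they really make the protein. Your clean controls thus leave open whether the added cells are innate lymphocytes at all. Results are mixed even in that model, so treat this as something to test in 5xFAD brain.

1. Use the free channels for viability, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Draw your old gate and display its contents on CD45 versus CX3CR1.
3. Starting again from all live leukocytes, set apart microglia (CD45-intermediate CX3CR1+) and CD45-high cells expressing CX3CR1 or F4/80. This step matters most. Don't dump on CD11b, which mature NK cells express.
4. Among the remainder, count CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to distinguish type 1 innate lymphoid cells.
5. Score NK1.1 in each myeloid compartment against its own background. If it is positive, sort those cells and measure Klrb1c.
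6. Stain your sections for NKp46, with spleen as a positive control.

Claim NK accumulation if the difference survives myeloid exclusion and the sections agree.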